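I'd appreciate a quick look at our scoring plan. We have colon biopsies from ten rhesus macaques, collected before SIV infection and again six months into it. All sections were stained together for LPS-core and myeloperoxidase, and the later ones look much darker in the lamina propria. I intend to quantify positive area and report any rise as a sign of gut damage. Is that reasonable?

Yes, go ahead. These markers become unreliable when used to rank different species, because healthy African green monkeys can match infected rhesus while having unbroken epithelium and almost no LPS in distant nodes. You are comparing each rhesus with its own uninfected tissue, so no species difference enters.

For each marker and biopsy, average 100 × positive area / tissue area over about 9–12 fields at 200×. Subtract each animal's earlier value and analyze the ten paired differences. A consistent increase supports your reading of gut damage.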